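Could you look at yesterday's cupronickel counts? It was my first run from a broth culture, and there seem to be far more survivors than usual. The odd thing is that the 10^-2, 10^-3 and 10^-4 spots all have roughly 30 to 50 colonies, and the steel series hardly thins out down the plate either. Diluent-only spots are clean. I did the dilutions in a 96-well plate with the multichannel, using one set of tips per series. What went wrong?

The likeliest cause is carryover from reusing the tips. Counts should fall tenfold per step, but cells retained in and on the tips can keep seeding later wells. That would flatten both series and inflate your calculated survivors. In order of likelihood, I'd consider:

1. The tips carried cells forward. Discard them after dispensing, then mix ten times and transfer with fresh ones. Spot with fresh tips too, or work from most dilute to most concentrated.
2. The volumes or mixing were wrong. Check that you transferred 20 µL into 180 µL, that all channels draw evenly, and that the spotting orientation matched the dilution series.
3. Broth also protected the cells. It binds copper and can raise survival, although it cannot flatten a dilution series. Wash the culture twice and resuspend at your usual density in your usual medium.

The clean diluent spots make contaminated diluent unlikely.

To confirm, dilute one suspension with and without tip changes and spot both on the same agar. If only the fresh-tip series falls tenfold, you have your answer. If both stay flat, check the pipette by weighing water and fall back on vortexed tubes, using 100 µL into 900 µL.

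Don't calculate a reduction from yesterday's counts. Repeat with washed cells, taking steel out to 10^-6. If survival is still high, growth in broth may itself be responsible, as it can make E. coli harder to kill on copper than growth on agar. That may not hold for your lab, strain or alloy, so compare both pre-cultures side by side, then stick to one.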